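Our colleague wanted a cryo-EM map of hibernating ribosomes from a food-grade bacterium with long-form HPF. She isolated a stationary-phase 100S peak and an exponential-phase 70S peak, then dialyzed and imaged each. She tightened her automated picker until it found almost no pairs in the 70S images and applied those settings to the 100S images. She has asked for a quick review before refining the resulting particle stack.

Images like these are made well after the gradient has sorted the ribosomes, which leaves time for them to associate. Long HPF, the hibernation promoting factor, is a stable dimer. One ribosome can carry it through the 70S band and probably recruit a vacant partner afterward. Her negative sample may thus be full of true 100S particles, and she may have tuned the picker to reject her target.

The essential correction is to drop that calibration and annotate both datasets by eye. She should count dimers (D) and monomers (M), calculate 2D/(2D+M) for each grid, and verify that pairs meet consistently through their 30S subunits, allowing for rotation. Those annotations become the picker's benchmark. If picks are poorly centered or monomers survive classification, she should pick manually.

She can then classify dimers from both sources together, retain their labels, and merge them if the classes are shared. Softly masking one subunit will reduce blurring from flexibility.

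A proper negative sample would lack HPF or its dimerization domain. Because the evidence covers little beyond one species, a repeat gradient of her dialyzed 70S is worthwhile to see whether a 100S peak appears.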